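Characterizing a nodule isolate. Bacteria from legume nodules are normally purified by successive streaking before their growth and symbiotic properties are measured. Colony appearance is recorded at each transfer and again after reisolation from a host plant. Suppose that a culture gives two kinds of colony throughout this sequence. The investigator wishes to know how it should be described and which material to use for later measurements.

Such a culture should be handled as a suspected mixture. Streaking purifies only when a colony grows from one cell, and plant passage only when a nodule holds one strain. Two distinct bacteria can persist through both, even if one cannot nodulate alone. This is established for soybean isolates, although its frequency is unknown, and cultures from other legumes deserve the same examination.

First compare colonies of equal age and spacing. Differences that disappear under uniform plating are not inherited and need no further work. Likewise, streaking suffices for an isolate with reproducible fingerprints and one colony type after long incubation and nodule passage.

Where two types persist, the essential step is to disperse a colony before plating it. Try several dilute concentrations of sodium deoxycholate in buffer and select one that both types survive, since the death of either would imitate purification. Restreak part of a single colony as a control. Suspend half the remainder in the detergent solution and half in plain buffer, and vortex both at maximum speed for five minutes. The recommendation comes from success with cultures that resisted routine purification, and the detergent's own contribution has not been isolated.

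Spread serial dilutions and incubate for no less than a week. Replate several colonies of each type, then compare their BOX-PCR fingerprints. If one type is lost only with detergent, reduce the concentration and begin again. If plain buffer separates the types, detergent can be omitted.

Colonies that still produce both types leave purity unresolved, because dispersal may have been incomplete. A claim of dimorphism requires both forms to arise from a microscopically verified single cell and to match genetically. Stable types with identical fingerprints suggest variants of one strain. Stable types with clear, repeatable differences indicate a mixture. In that event, identify each line and repeat every measurement made on the original culture.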